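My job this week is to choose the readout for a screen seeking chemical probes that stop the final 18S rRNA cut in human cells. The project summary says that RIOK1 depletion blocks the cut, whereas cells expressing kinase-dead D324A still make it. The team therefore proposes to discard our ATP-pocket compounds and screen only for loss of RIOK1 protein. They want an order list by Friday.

Dropping those compounds assumes that D324A has a pocket that does nothing. Yet on matured subunits it appears to contain ADP and a phospho-aspartate. It may bind ATP, split it once and fail only at letting go. That reading comes from structural density, with no rate attached, but it means the rescue argues only against a need for repeated turnover. A compound that excludes ATP could still block the cut.

A quick phosphate-release check would not help, because it misses retained products. I would need alpha-labelled ATP, single-turnover conditions and a denaturing quench to count all the ADP.

The experiment that decides the purchase uses uncleaved particles from RPS26-depleted cells, with and without RPS26 restored. I will compare buffer, 1 mM ATP and 1 mM AMP-PNP for an hour with each RIOK1 version, scoring mature/(mature + precursor). Stimulation by AMP-PNP would suggest that binding is the trigger, while failure would settle nothing.

The pocket compounds stay on the order. I will score RNA cleavage directly and measure RIOK1 retention separately, relative to a core protein.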